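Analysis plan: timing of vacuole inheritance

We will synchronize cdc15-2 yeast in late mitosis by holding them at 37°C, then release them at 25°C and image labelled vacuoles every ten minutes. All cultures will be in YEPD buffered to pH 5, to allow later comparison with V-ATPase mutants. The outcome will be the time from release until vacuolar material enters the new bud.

The arrest relies on 37°C being restrictive in pH 5 medium. That medium lets glc7-12 and rsp5-1 grow at 37°C, and could conceivably rescue cdc15-2, leaving our time zero meaningless.

We will first spot ten-fold dilutions of cdc15-2 and wild type on buffered and unbuffered YEPD at 25°C and 37°C for at least three days. Separately, we will check shifted liquid cultures for large buds and divided nuclei, alongside wild type. We will time inheritance at pH 5 only if the arrest holds there, and otherwise synchronize in unbuffered YEPD.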